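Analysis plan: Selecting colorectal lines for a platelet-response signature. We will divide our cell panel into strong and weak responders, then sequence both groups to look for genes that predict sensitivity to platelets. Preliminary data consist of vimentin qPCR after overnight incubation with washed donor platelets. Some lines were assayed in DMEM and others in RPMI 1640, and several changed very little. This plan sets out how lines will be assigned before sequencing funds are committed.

Assignments will wait until an EGTA titration is complete. Medium calcium can suppress platelet-driven induction, probably because platelets activate before contacting the monolayer. Our media differ in calcium, so a signature built on the preliminary groups could partly reflect culture conditions.

1. We will record the calcium in each complete medium, including the serum contribution. For DMEM, at about 1.8 mM, we will test 0, 1, 1.5, 2, 2.5 and 3.5 mM EGTA. We anticipate an optimum near equimolar and possible loss of induction above 3 mM. RPMI contains much less calcium and will receive a proportionally lower series.

2. Washed platelets will be kept at room temperature at 2–4 × 10⁸/mL in PBS containing 0.2% disodium citrate and 1% BSA. Confluent 12-well cultures will receive about 440 µL of fresh medium.

3. EGTA will go in immediately before platelets, which will be diluted to 2 × 10⁷/mL. Stock volume is target concentration × final volume ÷ stock concentration, giving 9.6 µL of 100 mM stock for 2 mM in 480 µL.

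4. Every dose will also have buffer and 20 ng/mL TGF-β wells. All wells will be rinsed and harvested at 18–20 hours.

5. The selected dose will maximize platelet-induced vimentin without altering basal expression, TGF-β induction or attachment. The benefit of EGTA is thinly documented, so we will measure it against zero EGTA and accept zero if nothing improves.

6. At that dose, a 30-minute pretreatment with 5 µM SB431542 will test dependence on TGF-β signaling.

7. Classification will consider baseline vimentin alongside fold change over dose-matched buffer. Lines that start high may rise only a few-fold and will be analyzed separately. Persistent E-cadherin will not disqualify a responder.

Only lines with low baselines that remain poorly induced after titration will enter the weak group. Junction-related hits will be interpreted cautiously because chelation can disturb cell contacts.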